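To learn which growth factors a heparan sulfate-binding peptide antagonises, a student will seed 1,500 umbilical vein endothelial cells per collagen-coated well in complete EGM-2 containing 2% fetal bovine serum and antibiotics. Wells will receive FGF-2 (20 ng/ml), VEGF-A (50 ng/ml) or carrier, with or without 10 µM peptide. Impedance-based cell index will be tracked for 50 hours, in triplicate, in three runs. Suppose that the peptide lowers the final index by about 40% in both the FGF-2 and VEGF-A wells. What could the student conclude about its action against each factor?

The final index reflects the number, spreading and attachment of cells responding to every stimulus in the well, so each growth factor needs tracing to its source. Serum is one possible source, but at 2% it should supply only picograms per millilitre of FGF-2 and VEGF-A, far below the additions. The larger source is the supplement kit. Complete EGM-2 already contains FGF-2, VEGF, EGF and an IGF-1 analogue at levels chosen to support vigorous growth. The FGF-2 wells therefore contain VEGF, the VEGF-A wells contain FGF-2, and the carrier wells contain both.

This matters because the added factor may contribute little to the final signal. If the peptide blocked only FGF-2, it could still lower the index by 40% in the VEGF-A wells by removing the support of the medium's FGF-2. The carrier wells would probably fall similarly. Subtracting them helps only if each added factor gives a clear increment, which is doubtful in an already stimulated culture.

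The peptide also has several destinations. Some may bind the heparin in EGM-2, reducing the free dose, while some will bind cell-surface heparan sulfate, where it could impair spreading or, if strongly cationic, damage membranes. Attachment to collagen is mainly through integrins, which makes an adhesion effect less likely to explain everything, but impedance alone cannot separate it from slower growth.

The student could conclude only that the peptide lowers cell index in complete medium, without establishing antagonism of either factor individually. The experiment should be repeated in basal medium with low serum and no growth factor or heparin supplements, adding each factor singly after attachment and a short starvation. Each must clearly raise the index above carrier, and inhibition should be measured against that increment. An EGF arm, which does not depend on heparan sulfate, and a viable cell count would test specificity.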